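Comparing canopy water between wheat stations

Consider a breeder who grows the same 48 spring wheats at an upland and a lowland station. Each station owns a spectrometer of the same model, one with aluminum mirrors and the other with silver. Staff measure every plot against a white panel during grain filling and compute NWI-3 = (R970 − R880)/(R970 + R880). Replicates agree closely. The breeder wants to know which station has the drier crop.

The natural first move is to test the two station means against each other. That test confounds station with instrument. Different optics can leave an offset at 970 nm that survives white referencing, and close replicates cannot expose it because they all share it. Merely overestimating R970/R880 by 2% raises the index about 0.01, making the crop look drier. The effect is thinly documented, so its size and direction must be established locally.

The essential step is to bring the instruments together and measure identical plots at identical moments. Span the full moisture range, and match height, field of view, panel and smoothing.

Take the upland unit as the standard and graph the differences, upland minus lowland, against the pair means. A level pattern calls for adding the average difference to all lowland data. A sloping one calls for Deming regression, which allows error in both instruments. Check that corrected differences center on zero on another day's plots, and include calibration uncertainty in the station contrast.

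Without paired readings, compare genotypes within each station and session, and judge station stress by leaf water potential.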